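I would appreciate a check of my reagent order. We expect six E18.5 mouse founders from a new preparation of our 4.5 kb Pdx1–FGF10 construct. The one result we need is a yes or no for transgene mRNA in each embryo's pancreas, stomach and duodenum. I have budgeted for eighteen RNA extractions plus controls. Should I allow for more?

Your budget covers it. Extra samples become necessary when someone wants to map all expression from this construct, account for the whole embryo's phenotype, or call another organ negative. It also acts in lung, where about half of founders develop malformations, so those aims require every lobe. You need only a transcript call for three specified organs, and lung expression would change none of those calls.

Genotype the embryos and dissect the three organs apart, taking care to trim pancreas away from duodenum. Stabilize the tissue immediately, since pancreatic RNA degrades readily. Treat the RNA with DNase, then run RT-PCR with primers that distinguish the transgene from endogenous Fgf10.

Include a no-RT reaction for each sample, a housekeeping transcript to show that the RNA is usable, and the same organs from nontransgenic littermates. Score a sample as positive when it gives the expected product and its negative controls are clean.

Word your conclusion for those three organs, and place the order for eighteen extractions plus controls.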